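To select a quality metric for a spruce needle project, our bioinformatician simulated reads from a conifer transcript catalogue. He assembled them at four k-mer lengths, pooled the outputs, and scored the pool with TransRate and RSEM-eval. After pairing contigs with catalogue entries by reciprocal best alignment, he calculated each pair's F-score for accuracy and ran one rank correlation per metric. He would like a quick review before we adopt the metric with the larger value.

Pooling four assemblies probably left many contigs inside longer versions of themselves. These can be stripped of their shared reads and scored at the bottom despite having correct sequence. The larger correlation may therefore reflect how a metric handles redundancy, and the order could reverse without those rows.

He should look for a low band extending to high F in both score plots. Next he should flag minimum TransRate scores and, as a first rule to check against read counts, nonpositive RSEM-eval scores. Since misassemblies also score badly, he needs to verify that accurate flagged contigs are contained in others and nearly readless.

The essential step is to present Spearman correlations twice, with average ranks for ties: once for all pairs, and once after removing everything either metric flagged. Both presentations need the number of contigs and the difference with its paired bootstrap interval, alongside each metric's flag rule and count. Showing only the second would hide a selection made on the tested scores. Unless both agree, we should say that the preferred metric depends on the bottom-scored contigs.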